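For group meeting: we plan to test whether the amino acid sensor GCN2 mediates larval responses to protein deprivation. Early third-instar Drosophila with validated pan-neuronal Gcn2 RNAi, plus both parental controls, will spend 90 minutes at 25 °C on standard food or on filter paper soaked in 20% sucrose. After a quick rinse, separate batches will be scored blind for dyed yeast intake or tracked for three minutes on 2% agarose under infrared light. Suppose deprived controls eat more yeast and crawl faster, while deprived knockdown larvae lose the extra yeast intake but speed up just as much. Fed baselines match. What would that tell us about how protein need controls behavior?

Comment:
The tempting interpretation is that protein need splits into two pathways, with neuronal GCN2 driving yeast appetite and another sensor driving faster crawling. Before drawing that, we should ask whether the knockdown larvae are simply unwell. Matching fed baselines and an intact speed increase argue against it, and both parental controls cover insertion effects. Residual GCN2 could sustain one response while failing to support the other, which limits any claim of strict independence, although the validated RNAi is evidently strong enough to change feeding.

Handling and age seem less troubling. Every group gets the rinse and the same agarose surface, and ninety minutes should leave early third instars well short of wandering. What we cannot dismiss is the assumption that both behaviors are responses to missing protein. Moving from food to sucrose paper also removes salts, lipids, yeast odor and a soft substrate to burrow in. Moreover, 20% sucrose is nearly 0.6 molar, well above the osmotic concentration of hemolymph. Larvae that have spent ninety minutes exposed on hypertonic paper could crawl faster than larvae just lifted from a meal, whatever their amino acid status. A quick rinse need not reset that state before a three-minute recording.

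This matters because a response to substrate or water loss would give precisely the imagined result, with every genotype speeding up equally. The yeast response at least has its dependence on an amino acid sensor linking it to protein. Nothing in the design provides such a link for speed.

We would conclude, with reasonable confidence, that neuronal GCN2 is needed for the extra yeast intake after this treatment, while leaving the cause of faster crawling unassigned. A second protein pathway remains possible, but the risk of inventing one is substantial. Our one addition will be to compare larvae on the same soft agar diet with and without amino acids, matched for osmolarity. Only if omitting amino acids alone speeds up both controls and knockdowns will we propose a separate route.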